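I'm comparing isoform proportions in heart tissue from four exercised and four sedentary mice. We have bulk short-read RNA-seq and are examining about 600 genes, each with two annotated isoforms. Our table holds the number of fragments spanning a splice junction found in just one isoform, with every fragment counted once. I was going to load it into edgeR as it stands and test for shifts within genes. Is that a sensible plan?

The usual approach is to test the counts directly, and its flaw appears when they are estimates built from reads compatible with several isoforms. Allocating those reads adds variance. In that case you divide each transcript's counts by its resampling overdispersion for edgeR, limma or DEXSeq, while leaving them raw for satuRn, whose rankings suffer from division.

Your fragments each identify a single isoform. Nothing was allocated, so there is no assignment uncertainty to remove, and your plan is sound.

Using edgeR 4.6 or above, put the table in a DGEList with gene identifiers. Apply filterByExpr and normLibSizes, fit the two-group design with glmQLFit, and pass the exercise coefficient and gene identifiers to diffSplice. Use the t-tests in topSplice to list the shifted isoforms. I would stay with edgeR, as satuRn tends to detect little with four animals per group.

Comparisons of these tools give mixed answers across labs, so look at calibration in your own data. The t-test P-values should be spread evenly, aside from an excess close to zero.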